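Does a selective reagent stay selective everywhere? In mice, CD4 antibodies pick out T cells and spare B cells. In rat spleen they also bind most marginal zone B cells, so a borrowed panel counts these as T cells.

Likewise, γGT-Cre, a tool for deleting mouse genes in kidney, can also act in the spine while a leg bone tests negative. That possibly causes deformities blamed on the kidney. Each reputation rests on an incomplete survey.

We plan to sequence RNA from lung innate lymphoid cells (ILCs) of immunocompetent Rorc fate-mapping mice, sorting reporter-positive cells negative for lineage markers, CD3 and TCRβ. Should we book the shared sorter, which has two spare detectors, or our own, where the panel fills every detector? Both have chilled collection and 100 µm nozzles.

This sort also trusts markers to define identity, so any overlooked cell that matches will lend its properties to the target. Here, reporter-positive T cells with little surface CD3 or receptor would supply transcripts that we attributed to ILCs.

Apparent T cells can constitute roughly 40–80% of this gate. They retain CD5, and dim cells are harder to resolve in a pooled exclusion channel, so book the shared sorter.

1. Give CD5 a spare detector.
2. Set its boundary using a fluorescence-minus-one control and the sample's T cells.
3. Collect only CD5-negative cells from the original gate.
4. Show the CD5 plot alongside the sequencing results.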